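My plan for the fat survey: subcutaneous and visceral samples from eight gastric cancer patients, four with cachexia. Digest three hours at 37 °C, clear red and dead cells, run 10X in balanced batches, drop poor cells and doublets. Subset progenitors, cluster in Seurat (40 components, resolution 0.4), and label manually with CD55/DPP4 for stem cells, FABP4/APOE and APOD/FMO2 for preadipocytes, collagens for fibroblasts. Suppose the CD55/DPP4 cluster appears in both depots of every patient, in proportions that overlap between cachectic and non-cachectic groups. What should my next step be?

I first wonder whether manual labelling could have created this population. The markers only name a cluster formed from many genes, though, and CD55/DPP4 is an established signature of early adipose progenitors. Recurrence in both depots of all eight patients makes an arbitrary grouping unlikely. Mesothelial cells could confuse the visceral label, but would not explain the subcutaneous cluster.

Next I ask whether digestion bias cancels between groups. Cachectic fat may be more fibrotic and release cells differently, even with balanced batches. To hide a large abundance difference, however, recovery would have to offset it closely in both depots, which seems unlikely. Three hours at 37 °C also induces stress genes, which matters more for comparing expression than for recognising this population.

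I would accept the cluster as a shared progenitor population with no evident shift in relative abundance, remembering that four patients per group cannot exclude a modest one. My next step would be to ask whether its state differs with cachexia. After a quick check for PI16 and PDGFRA, I would sum its counts per patient and depot and compare the groups within each depot, treating heat-shock and immediate-early genes cautiously. I see no reason to redo the clustering.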